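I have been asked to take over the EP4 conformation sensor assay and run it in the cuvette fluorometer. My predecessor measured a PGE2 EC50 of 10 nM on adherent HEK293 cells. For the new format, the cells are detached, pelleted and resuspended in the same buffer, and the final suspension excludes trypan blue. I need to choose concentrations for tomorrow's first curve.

Shifting my series upward just because the sample now comes from a pellet would waste points on the plateau and could lose the bottom of the curve.

When would I need more agonist? Prostanoid receptors often lose affinity once cells are permeabilized or fragmented, even when a direct conformation sensor is read in unchanged buffer. For membranes, I would allow for an EC50 some 10 to 30 times higher. Reports on that loss are mixed, so anyone using membranes should check it against whole cells.

My suspension excludes trypan blue, however, so the plasma membranes are intact. Both formats use whole cells, and 10 nM remains the sensible centre.

I will run vehicle plus 0.1, 0.3, 1, 3, 10, 30, 100, 300 and 1,000 nM PGE2. Then I will subtract the vehicle response, confirm that the top points level off, and fit the curve as usual. The result goes into my notebook as the EC50 in intact suspended cells, with no correction.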